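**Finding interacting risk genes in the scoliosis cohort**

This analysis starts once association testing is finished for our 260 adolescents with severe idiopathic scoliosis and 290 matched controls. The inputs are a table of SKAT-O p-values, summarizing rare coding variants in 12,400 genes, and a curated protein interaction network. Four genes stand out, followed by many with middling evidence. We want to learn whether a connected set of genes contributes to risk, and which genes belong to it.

Use HotNet2, and take most care over steps 2 and 3. Too little heat diffuses to lift an unheated gene into the results, so the program mainly sifts your candidates by connectivity.

1. **Convert p-values to q-values.** Sort all 12,400 in ascending order. At rank i, q is the smallest value of 12,400 × p(j)/j at any rank j ≥ i. This puts the ranking on a false discovery rate (FDR) scale.

2. **Retain genes that are in the network and have q below 0.5.** A cohort this small leaves many causal genes highly ranked but nonsignificant. Demanding 0.05 would yield little beyond single-gene testing. Avoid cutting at a local FDR inflection, which can either miss most true genes or admit a flood of false ones.

3. **When fewer than 20 remain, use the 20 network genes with the lowest p-values.** Expect this to happen. The software may refuse a smaller set, and connectivity helps sort the weaker candidates. Do not stretch to 50 or 100, because highly ranked null genes also link up and can outnumber causal ones in the output.

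4. **Set heat to −log p for the retained genes and zero elsewhere, then run.** Stronger evidence thereby carries more weight.

5. **Report all four values of the edge threshold δ.** No accepted rule chooses among them, so mark the genes that recur.

6. **Examine each member's own evidence.** Even under favorable conditions, about half may be false with a couple of hundred subjects, though larger cohorts do better.

7. **List strong unconnected genes separately.** HotNet2 overlooks them, and adds little if the causal genes do not interact.

The floor of 20 is not a proven optimum. It rests on simulations with closely connected causal genes, and highly polygenic traits may need more. For an extra check, shuffle case-control labels and redo the testing, selection and diffusion.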